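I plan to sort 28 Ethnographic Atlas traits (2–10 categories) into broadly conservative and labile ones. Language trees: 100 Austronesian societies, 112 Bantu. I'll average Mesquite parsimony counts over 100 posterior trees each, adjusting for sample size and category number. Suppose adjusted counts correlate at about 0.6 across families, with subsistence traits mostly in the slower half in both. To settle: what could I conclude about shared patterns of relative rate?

The quantity of interest begins as historical changes in practice. Ethnographers record only the endpoints, and Atlas coding discards variation within categories. Parsimony then finds the fewest changes that explain those endpoints, leaving behind reversals and some parallel changes. Averaging over 100 trees accommodates uncertainty in the phylogeny but restores none of those events.

Could that loss scramble the ranking? Undercounting is slight for slow traits and grows for fast ones, so it mainly compresses the labile end. To reverse a broad classification, a frequently changing trait would have to leave related societies looking as alike as a stable trait does. With about 100 societies per tree, rapid turnover among reasonably common states should instead scatter those states and yield a high count. Neighbouring ranks may swap, but wholesale exchange between halves is unlikely.

The main exception is a trait dominated by one state, since its count cannot exceed the number of societies in the other states. Adjusting for sample size and category number leaves that ceiling in place. However, near uniformity usually does mean that few lasting changes occurred. Hiding a fast trait would require many brief departures and returns, and this would have to affect several of the same traits in both families to create the correlation. The likelier consequence is interpretive: a low count may reflect ecological constraint as well as faithful inheritance. Comparing counts with those from shuffled tip states would show which slow traits are clustered by ancestry beyond what their frequencies imply.

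The supposed result would therefore support a moderately shared ordering of relative rates, with subsistence traits, as coded, tending to be conservative in both families. A correlation of 0.6 across 28 traits has a rough 95% interval of 0.3 to 0.8, somewhat wider if traits are interdependent. That justifies broad conservative and labile groups, while leaving exact ranks, absolute rates and the causes of stability unsettled.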